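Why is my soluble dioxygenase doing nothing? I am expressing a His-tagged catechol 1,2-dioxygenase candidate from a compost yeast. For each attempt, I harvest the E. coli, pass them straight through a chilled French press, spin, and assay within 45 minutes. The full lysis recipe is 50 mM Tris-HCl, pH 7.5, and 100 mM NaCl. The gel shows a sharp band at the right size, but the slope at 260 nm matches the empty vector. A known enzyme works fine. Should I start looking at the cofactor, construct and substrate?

Yes, those are the right things to examine. A negative like this can be a handling artifact when the lysate contains cOmplete EDTA-free protease inhibitor or EDTA, or has been frozen or left overnight. Your recipe contains only Tris and salt, and you assay straight after harvest, so you can proceed with ordinary troubleshooting.

1. Hold the assay conditions constant. Use about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, and keep both of your controls. After subtracting the empty-vector rate, multiply the absorbance change per minute by the assay volume. Divide by the product of 16.8, the path length in cm and the sample volume to obtain U/mL.

2. Check iron loading. Purify the protein promptly by metal affinity, desalt it, and keep it at 4°C. Measure iron per subunit against a buffer blank. If it is low, try supplementing the expression culture with iron, then measure both metal content and activity again. Simply adding iron to the cuvette is a poor test, and millimolar ferrous salt can itself reduce activity.

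3. Test the construct. Confirm that the insert is correct, then move the tag to the other end or remove it. Compare the versions using similar amounts of soluble protein, since solubility alone does not prove correct folding or assembly.

4. Try other substrates, including hydroxyquinol and substituted catechols. Follow each at a wavelength suited to its product, and run a blank without enzyme, because some oxidize readily in air. Hydroxyquinol cleavage alone would not prove misannotation, since a true catechol dioxygenase can cleave both compounds well.

If one of these changes restores catechol cleavage, score the gene functional and state what it needed. Otherwise, report that the recombinant protein had no detectable catechol activity under the conditions tested.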